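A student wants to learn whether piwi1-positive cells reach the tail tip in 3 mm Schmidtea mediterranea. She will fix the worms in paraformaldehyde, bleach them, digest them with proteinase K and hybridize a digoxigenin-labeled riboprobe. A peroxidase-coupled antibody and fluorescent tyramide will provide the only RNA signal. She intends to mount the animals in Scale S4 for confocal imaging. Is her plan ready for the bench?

**1. When would this digestion and mountant cost signal?**

They do so when small, bleached S. mediterranea are labeled by hybridization chain reaction (HCR). There, replacing proteinase K with the depigmentation solution DEEP-Clear S1 gives brighter, more even deep labeling, and Scale S4 abolishes the signal.

**2. Which detail decides her case?**

Her signal comes entirely from enzyme-deposited tyramide, with no HCR step. Tyramide staining works in these worms with both proteinase K and Scale S4.

**3. What should she do?**

She should digest, stain and mount exactly as planned.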